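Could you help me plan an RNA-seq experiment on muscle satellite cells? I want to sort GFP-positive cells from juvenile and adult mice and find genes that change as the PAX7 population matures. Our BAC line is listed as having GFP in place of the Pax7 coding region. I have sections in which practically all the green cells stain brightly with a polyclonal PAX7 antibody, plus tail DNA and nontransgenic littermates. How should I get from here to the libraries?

First establish which cells you would be sorting, because ectopic GFP at either age could masquerade as a change in gene expression. Your staining does not settle this yet. A supposed replacement can leave native codons in frame with GFP, and if your antibody binds that fragment, any green cell will appear PAX7 positive.

1. Stain transgenic and nontransgenic muscle together and examine single confocal planes. PAX7 should be nuclear. Cytoplasmic signal tracing GFP suggests that you are detecting the reporter. Raise the gain too, since bright cells can distract from dim endogenous staining.

2. Amplify the junction from tail DNA with primers in the 5′ untranslated region and GFP. Sequence and translate the product, then compare any retained residues with the immunogen. A couple of dozen can be enough.

3. If there is a fusion, express it in cells lacking PAX7 and stain them. Signal that follows the fusion shows recognition. Include plain GFP and a sample without anti-GFP to check for bleed-through and secondary cross-reactivity.

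4. If it is recognized, set your overlap aside. Choose an independent satellite cell marker, M, such as M-cadherin. Stain M with PAX7 in nontransgenic mice, and M with GFP in age-matched transgenics.

5. Taking X as PAX7 or GFP, calculate composition, N(X+ and M+)/N(X+), and coverage, N(X+ and M+)/N(M+). Compare the groups at both sorting ages, and include a stage when the native pattern shifts. GFP should shift with it.

Matching fractions justify sorting, though they show agreement only between populations. To claim it cell by cell, use an antibody against a region missing from the fusion, or probes for RNA missing from the transgene transcript.

If the reporter carries none of the antibody's epitopes and staining matches the littermates, ordinary co-staining at both ages is sufficient. Once the line passes, sort several mice per age and balance ages across library batches.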